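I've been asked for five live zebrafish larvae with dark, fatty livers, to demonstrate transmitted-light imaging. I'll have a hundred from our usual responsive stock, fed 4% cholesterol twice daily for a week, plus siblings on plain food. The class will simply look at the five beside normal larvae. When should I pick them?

I might fear mistaking normal shading for fat, but the siblings give me a reference. More interesting is that I'd be inspecting comfortable animals, and a response that needs a challenge gets undercounted without one. That does happen with this diet. Recently fed larvae conceal about a third of the responders, a day's fast barely helps, and finding nearly all takes about 48 hours without food.

For that to mislead me, though, I'd have to draw some conclusion from the clear livers, or run short of dark ones. Nobody is estimating a frequency or calling any larva resistant. I need five, and can expect dozens even with a third hidden.

I'll keep the normal feeding schedule and pick on the morning of the class. I'll anaesthetise a batch, compare them with their siblings under the same illumination, and take five with plainly dark livers.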